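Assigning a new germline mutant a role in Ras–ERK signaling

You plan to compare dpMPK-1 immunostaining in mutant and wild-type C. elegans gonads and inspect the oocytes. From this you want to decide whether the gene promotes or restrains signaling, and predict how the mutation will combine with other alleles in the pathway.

The usual approach equates more staining with more output, and it can get interactions backwards. The rskn-1(ok159) deletion adds dpMPK-1 in the loop, yet suppresses the small oocytes of activated Ras and enlarges those of weak mpk-1. Appearance is no safer by itself, since ooc-5 oocytes are small despite normal dpMPK-1.

Suspect trouble when the increase occupies one region and the phenotype you expected is absent. Other genes and outputs will not necessarily reverse as rskn-1 oocyte phenotypes do, so test yours. The following is a reasonable way to do it.

1. Control the staining. Tag each genotype with a distinct marker antibody, then combine the gonads with wild type in dpMPK-1 antibody at 1:400, overnight at 4 °C. Use one slide and an exposure chosen on wild type.
2. Divide the gonad. Keep separate scores for early pachytene, midpachytene, loop and proximal oocytes. In rskn-1 mutants, the loop gains signal while early pachytene does not, a distinction that averaging loses.
3. Build both double mutants, one with let-60(ga89ts) and one with mpk-1(ga111ts). Give this priority, since it measures the interactions you would otherwise be guessing.
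4. Use both temperatures. Score your chosen output in doubles and singles at 20 °C, and 24 hours after transferring mid-L4 animals to 25 °C. With rskn-1, the Ras interaction appears only at 25 °C and the mpk-1 interaction only at 20 °C.
5. Examine a substrate, such as HTP-1 phosphorylated at S325, before asserting a change in MPK-1 activity itself.

Avoid using lip-1 as a standard for high or low signaling. It acts as an inhibitor in some settings, but laboratories get conflicting germline staining, even from the same allele.

If your mutant's images and crosses agree, report the shared direction for the trait you measured. If they conflict, describe the staining by region and make your predictions for that trait from the crosses.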